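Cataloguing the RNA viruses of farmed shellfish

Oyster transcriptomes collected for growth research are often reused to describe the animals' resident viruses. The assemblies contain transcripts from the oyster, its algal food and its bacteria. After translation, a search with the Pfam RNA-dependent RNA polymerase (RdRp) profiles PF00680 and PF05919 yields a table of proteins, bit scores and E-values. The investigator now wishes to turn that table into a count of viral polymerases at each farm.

Rescore every hit against separate RdRp and reverse transcriptase (RT) profiles, and keep it only if the RdRp bit score is higher. To obtain these profiles, infer a phylogeny from each Pfam source alignment, recognize the two groups by their characterized members, and train on each group separately. Known enzymes left out of training show how small a score difference is too close to call. Should your release contain only RdRps, dispense with the split and compare the hits with known RTs.

This step matters because both source alignments have included RT relatives. A bacterial intron protein can therefore earn an excellent E-value under a viral name. Permissive searches may overcount roughly tenfold, but evidence for that figure is thin, and you should measure the RT share among your own strongest hits.

Afterwards, remove proteins that PalmScan or a strong BLAST match identifies as RTs. Require two further lines of support, for example a PalmScan RdRp core and a Foldseek bit score above 100 against an RdRp. Report each farm's count after every filter.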